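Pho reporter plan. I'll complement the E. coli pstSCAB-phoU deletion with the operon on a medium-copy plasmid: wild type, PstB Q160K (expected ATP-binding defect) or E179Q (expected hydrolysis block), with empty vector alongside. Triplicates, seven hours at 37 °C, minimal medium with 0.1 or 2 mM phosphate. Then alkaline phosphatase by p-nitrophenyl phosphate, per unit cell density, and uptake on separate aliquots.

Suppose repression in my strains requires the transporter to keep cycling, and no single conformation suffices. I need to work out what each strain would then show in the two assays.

If repression needs cycling, it doesn't matter where a mutant stalls. Q160K and E179Q should both fail to repress, provided they assemble and are blocked as expected.

Two things may not cancel between your samples. First, phosphate inhibits alkaline phosphatase, and the high-phosphate cultures bring in at least twenty times more. That could make a constitutive strain look partly repressed. Empty vector would reveal it, and washing into phosphate-free buffer removes it.

Second, uptake includes the Pit transporters, unless you have deleted them, so a dead Pst won't give zero. Leftover phosphate would also dilute any tracer unequally. Wash the cells, assay at low micromolar phosphate to favour Pst, and use empty vector from the same medium as your baseline.

Expect wild type to show low phosphatase at 2 mM and high phosphatase at 0.1 mM, once growth has depleted it. Its uptake should be clearly above baseline after low-phosphate growth, and lower after high-phosphate growth if the operon retains its own promoter. Q160K, E179Q and empty vector should all show high phosphatase in both media and only background uptake. The mutants would therefore look alike, and like the deletion, so confirm that their transporters are present before taking this as support for cycling. Repression by either mutant without transport would contradict your supposition.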